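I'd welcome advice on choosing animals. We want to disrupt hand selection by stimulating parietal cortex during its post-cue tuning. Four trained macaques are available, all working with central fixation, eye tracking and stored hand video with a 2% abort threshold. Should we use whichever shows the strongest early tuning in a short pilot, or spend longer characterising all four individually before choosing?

Looking toward the cued hand is the familiar objection, but tracked fixation covers that. What concerns me is picking an extreme from data that have passed a coarse filter. Condition-linked contamination can slip under the filter, and ranking by effect size then favours whoever has most of it.

Your strongest monkey might simply make the most consistent tiny movement of the instructed hand, which can probably generate an early burst. You could spend months stimulating during feedback from a twitch, believing that you were targeting selection.

Take the longer route, and include behaviour. In each monkey's accepted trials, test whether cue and delay motion, measured from a pre-cue reference, predicts the instructed hand. Use cross-validated linear discriminant analysis against shuffled labels. Choose an animal that shows early tuning while its motion is uninformative, even if its burst is smaller. If none does, treat the burst as possibly movement-related and reconsider the stimulation window.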